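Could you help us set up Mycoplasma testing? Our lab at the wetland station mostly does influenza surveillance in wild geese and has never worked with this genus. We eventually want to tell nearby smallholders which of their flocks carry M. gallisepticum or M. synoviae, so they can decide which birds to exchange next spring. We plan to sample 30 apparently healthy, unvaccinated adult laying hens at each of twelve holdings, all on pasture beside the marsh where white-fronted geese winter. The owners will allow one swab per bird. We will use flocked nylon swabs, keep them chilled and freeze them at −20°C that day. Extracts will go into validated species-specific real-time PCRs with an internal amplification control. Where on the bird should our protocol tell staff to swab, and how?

Where would I expect these organisms in a healthy hen? Both persist in the upper respiratory tract, so the candidates are the trachea and the choanal cleft, the slit in the roof of the mouth. A cloacal swab, familiar from influenza work, would miss too many carriers. Although M. synoviae can affect joints, symptomless birds are best sampled in the airway.

Would the trachea be better for light infections? It is a sound site, but the cleft generally gives comparable PCR detection and is easier for newcomers to sample thoroughly, with less distress to the hen.

Could grazing spoil that choice? Soil and feed in the cleft might inhibit PCR, but your internal control should reveal this. It will not reveal a poorly collected swab, so mucosal contact matters.

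What about the geese? Waterfowl can carry M. imitans, a close relative that cross-reacts in some M. gallisepticum assays, particularly those targeting 16S. Your validated species-specific tests should dispose of that, and tracheal sampling would not cure a cross-reaction anyway. Vaccine strains are unlikely in unvaccinated hens, and freezing matters little when you need only DNA.

Are thirty birds enough? At 10% prevalence, with perfect detection, the chance of finding a carrier is 1 − 0.9³⁰, or about 96%. Rarer or lighter infections could escape.

What should the protocol say, then? Swab the choanal cleft. One person holds the hen upright while another opens the beak, avoids the tongue and any feed, inserts the tip gently into the cleft, and rotates it against both walls along its length for about five seconds. Snap it into a labelled tube, then chill and freeze as planned.

I am confident this will identify most established flock infections. Change gloves and clothing and disinfect boots between holdings, since staff could carry mycoplasmas or influenza, and retest negative flocks shortly before the spring exchange.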